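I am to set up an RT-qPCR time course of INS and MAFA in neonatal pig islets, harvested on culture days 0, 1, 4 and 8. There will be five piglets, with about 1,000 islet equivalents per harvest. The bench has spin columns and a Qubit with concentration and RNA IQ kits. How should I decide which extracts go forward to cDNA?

The starting material changes along the very axis I am comparing. Whenever one end of a series suffers more damage, a difference in preservation can pass for biology, and an indirect quality score protects me only if it responds to that damage.

My first harvests will carry acinar cells, which are mostly gone by day 3. Their RNase is probably why early RNA fares so badly. Those extracts would amplify late, and INS and MAFA could seem to climb even if nothing matured.

The handy kit won't settle this. In these islets, IQ can look acceptable when the electrophoretic integrity number, RIN, is low and amplification is poor. Perhaps ribosomal fragments still bind the dye, though that is untested. I should presume days 0 and 1 degraded, at around RIN 2 to 3, until shown otherwise.

So I will note acinar contamination at each harvest and get every extract onto a Bioanalyzer before reverse transcription, whatever its IQ. I will accept RIN 7 or more, treat 5 to 7 cautiously and reject anything below 5, checking also that the days resemble one another. If both early harvests fail, my comparison starts on day 4.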